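Two vials of seawater extract, poured together, can show less positively charged detergent than they do apart. Negatively charged detergents from one hide it from the measuring dye, probably by pairing with it. Substances sharing a solution with a target can thus suppress the reaction that reveals it.

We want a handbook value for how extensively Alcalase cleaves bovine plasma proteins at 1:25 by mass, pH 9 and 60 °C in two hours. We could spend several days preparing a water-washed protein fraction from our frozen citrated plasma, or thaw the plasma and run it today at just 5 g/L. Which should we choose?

The quicker route leaves the target among its original neighbours, which can mute its response. Plasma's small solutes act as the masking detergents do, though their identity and mechanism are unknown. The handbook value would be about a third too low.

Choose the washed fraction, because even dilute plasma understates what its proteins can reach.

1. Dialyse cold against distilled water with a membrane near 14 kDa.
2. Renew the water until its conductivity stays around 1 µS/cm.
3. Measure protein again, since dialysis changes its concentration.
4. Set loading and enzyme dose from the new value, and expect roughly 19% hydrolysis anywhere from 5 to 20 g/L.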